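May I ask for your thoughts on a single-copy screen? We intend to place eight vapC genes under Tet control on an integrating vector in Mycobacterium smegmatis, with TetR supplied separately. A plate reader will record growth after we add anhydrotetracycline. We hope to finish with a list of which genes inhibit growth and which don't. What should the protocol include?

Include transformation without TetR. On episomal pSE100, induction fails to flag Rv3320c, although it cuts transformation of repressor-free M. smegmatis at least a thousandfold. The benefit is unproven for integrated constructs, but start there.

Transform TetR-free cells with equal amounts of each construct and empty integrating vector, then divide construct colonies per microgram by the vector's. The thousandfold benchmark may not transfer, so check that any drop repeats and disappears in uninduced TetR cells given the same DNA. Count either assay's positives as inhibitors, and report double negatives as negative at the expression achieved.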